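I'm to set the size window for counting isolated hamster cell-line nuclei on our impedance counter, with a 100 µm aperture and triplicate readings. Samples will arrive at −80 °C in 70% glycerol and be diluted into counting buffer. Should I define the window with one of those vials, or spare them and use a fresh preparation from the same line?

The second option uses a stand-in that skips part of the samples' handling. Sharing a final liquid doesn't make two specimens equivalent, because earlier changes may never reverse.

Human nuclei stored like this can remain a quarter narrower and a third lower after dilution, which means roughly 60% less volume. The reason is unknown, and I can only suspect the same of hamster nuclei in our electrolyte. But this counter sizes by volume, so a window set on fresh nuclei could discard good ones as debris, and I'd undercount.

I'll spend the vial, because the reference needs the samples' storage history. I won't simply rescale by the human figures. I'll record the thawed distribution in counting buffer at our working delay, image at least 20 nuclei to confirm which peak is theirs, and put the lower threshold beneath that peak.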